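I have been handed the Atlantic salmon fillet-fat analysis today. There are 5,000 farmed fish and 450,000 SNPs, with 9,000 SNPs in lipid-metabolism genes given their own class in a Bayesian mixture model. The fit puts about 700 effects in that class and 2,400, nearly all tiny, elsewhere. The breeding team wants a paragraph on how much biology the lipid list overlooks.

I can't call those 2,400 missed biology yet. Even with a complete list, linked outside SNPs can absorb hundreds or thousands of small effects. That range comes from cattle simulations, so I need my own baseline.

I'll simulate phenotypes on our salmon genotypes, matching heritability, sample size and classes. I'll put every causal variant inside the list, then move increasing fractions outside, refitting replicates each time. I'll report every scenario that reproduces our counts by class and effect size. If the all-inside scenario does, the counts establish no omissions, though they don't prove completeness.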